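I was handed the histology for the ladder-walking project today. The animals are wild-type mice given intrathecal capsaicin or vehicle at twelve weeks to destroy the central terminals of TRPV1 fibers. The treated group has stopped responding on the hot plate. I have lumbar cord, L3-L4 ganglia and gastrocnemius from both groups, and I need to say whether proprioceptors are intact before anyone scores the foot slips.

Which neurons go missing depends on when Trpv1 had to be active for them to be hit. With constitutive Trpv1-Cre and an inherited ablation allele, embryonic expression is enough. That lineage includes some proprioceptors serving the back, so I would want thoracic ganglia, erector spinae and median motor column boutons, however healthy the legs looked.

But my mice are wild type and were dosed at twelve weeks. Capsaicin needs the channel to be present on the day, and nothing here keeps a record of prenatal expression. I have no reason to expect back proprioceptors to be singled out, so the tissue I have will do.

I will count parvalbumin/Runx3 neurons per ganglion, using both markers because parvalbumin also picks up some skin afferents. Then I will stain gastrocnemius for VGLUT1 and neurofilament and count innervated spindles in matched regions. Since the drug went around the cord, I will also count VGLUT1 boutons on lumbar motor neurons. If the groups agree, I will report no detectable loss, and scoring can begin.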